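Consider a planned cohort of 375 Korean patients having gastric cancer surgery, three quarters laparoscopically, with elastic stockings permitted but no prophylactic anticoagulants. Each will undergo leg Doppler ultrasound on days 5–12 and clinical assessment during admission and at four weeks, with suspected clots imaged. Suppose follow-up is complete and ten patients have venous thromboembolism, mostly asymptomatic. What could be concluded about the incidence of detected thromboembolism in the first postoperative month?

If this estimate proved misleading despite complete follow-up, I would look first at the timing of the single scan. A silent clot could resolve before it or form afterwards, and the four-week clinical assessment would not reveal either. Silent pulmonary emboli and some small calf clots would also escape. A few such misses are plausible and would matter if I claimed to count every clot. The question concerns detected thromboembolism, however, and systematic scanning with complete clinical follow-up measures that directly.

I also wonder whether some clots preceded surgery, since no baseline scan is described. One or two might have, but removing two would only shift the estimate from 2.7% to 2.1%, well within its sampling uncertainty.

I would conclude that the first-month incidence of venous thromboembolism detected under this protocol was 10 in 375, or 2.7%, with an exact 95% confidence interval of about 1.3–4.8%, and that symptomatic events were less common still. That is a low detected rate in this Korean, mainly laparoscopic cohort without anticoagulant prophylaxis. It does not establish whether anticoagulants would help, or what the rate would be in higher-risk patients.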